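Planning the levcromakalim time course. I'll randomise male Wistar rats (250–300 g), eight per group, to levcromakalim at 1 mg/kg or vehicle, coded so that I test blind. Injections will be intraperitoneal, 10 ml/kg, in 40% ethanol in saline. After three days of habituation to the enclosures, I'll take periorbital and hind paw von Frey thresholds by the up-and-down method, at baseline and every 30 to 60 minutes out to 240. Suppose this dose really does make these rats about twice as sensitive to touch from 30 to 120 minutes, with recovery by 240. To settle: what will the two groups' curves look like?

The vehicle needs converting to a dose before I predict anything. At 10 ml/kg, 40% ethanol by volume delivers 4 ml/kg, or about 3.2 g/kg. Given intraperitoneally, that is around the dose at which rats lose their righting reflex. Blood ethanol would reach roughly 3 to 4 g/l within minutes and fall by only about 0.3 to 0.5 g/l per hour, so the animals would be heavily impaired from 30 to 120 minutes and still intoxicated at 240. This concentration will also irritate the peritoneum.

Could the comparison survive because both groups get the same vehicle? It could if ethanol added only a modest offset, but von Frey testing needs an alert animal that can bear weight and withdraw. Sedated rats will often ignore even the stiffest filament and be assigned the cutoff value, which hides any halving of the underlying threshold. Randomisation and blinding cannot recover that. Levcromakalim is also a vasodilator, so it may worsen the hypotension and hypothermia from the ethanol.

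I should change the vehicle before dosing any animals. I need only 0.1 mg/ml at this volume, so I can dilute a concentrated DMSO stock into saline to about 2% DMSO and check that it stays dissolved. A small pilot should confirm that this vehicle leaves thresholds and movement normal. I would then expect a flat control curve, with treated rats dropping to about half of baseline from 30 to 120 minutes and recovering by 240.

As currently planned, though, both curves will rise sharply by 30 minutes at both sites, probably to or near the cutoff. They will stay high and largely overlap through 120 minutes, then drift down unevenly, perhaps without reaching baseline by 240. The real hypersensitivity will be mostly or entirely hidden.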